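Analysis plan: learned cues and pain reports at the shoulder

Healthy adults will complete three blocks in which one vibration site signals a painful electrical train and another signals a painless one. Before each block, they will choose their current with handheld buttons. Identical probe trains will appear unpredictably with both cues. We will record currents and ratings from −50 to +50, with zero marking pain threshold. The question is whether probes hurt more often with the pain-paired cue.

Stimulus check. We will not reuse the self-set threshold train as the probe, because it is likely to hurt more when imposed during testing. Most probes can remain painful even with a lower target and a shorter train. Participants will set five pulses to −5 or lower alongside a neutral vibration. Painless, probe and painful trials will initially use one, three and seven pulses.

Before enrolment, we will pilot the full schedule and average the two cues' proportions of probe ratings above zero. If this clearly exceeds 50%, we will try two pulses or a −10 target. These adjustments are unproven, so we will pilot again and lengthen the painful train if it no longer hurts.

Primary outcome. For each participant, we will subtract the proportion painful with the safe cue from that with the pain-paired cue. Exceeding 50% will not count as conditioning, since calibration alone can produce it.

Drift. We will tabulate current, mean rating and proportion painful by block, because repeated self-adjustment leaves the bias in place. Higher currents will not be taken as proof of habituation. If ratings rise too, we will flag possible overcorrection.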